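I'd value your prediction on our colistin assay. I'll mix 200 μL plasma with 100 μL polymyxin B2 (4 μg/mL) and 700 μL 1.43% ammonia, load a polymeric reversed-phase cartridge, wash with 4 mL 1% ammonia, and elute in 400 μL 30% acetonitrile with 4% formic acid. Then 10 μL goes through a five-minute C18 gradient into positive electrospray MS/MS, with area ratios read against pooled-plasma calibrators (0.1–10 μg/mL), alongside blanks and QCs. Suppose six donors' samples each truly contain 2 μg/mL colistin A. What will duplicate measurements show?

Colistin A is a cyclic peptide with a fatty acyl tail and five free amines. Ammonia removes much of their positive charge, which loosens protein binding and helps the drug stick to the polymer while salts and most protein wash through. Formic acid then recharges the amines, so it comes off in fairly weak organic solvent. Polymyxin B2 has nearly the same structure and follows it through those steps, but is about 20 Da heavier, so the mass spectrometer distinguishes them easily.

The amounts look comfortable. Each sample contains 400 ng of colistin A and receives 400 ng of internal standard. At full recovery, that puts 10 ng of each on the column, which is ample, and 2 μg/mL sits well inside your calibration range.

What I'd think about with six individual donors is whether their plasma suppresses ionization differently from the pool. To bias the result, it would have to differ between donors and also affect colistin differently from polymyxin B2. Your wash removes the salts, and 30% acetonitrile should leave most phospholipids on the cartridge, so the main suppressors are largely gone. The two peptides also elute close together and ionize similarly, so most of what remains should cancel in the ratio. The same goes for modest extraction losses, since the internal standard goes in first and the calibrators get the same treatment. I can't see that moving the answer beyond normal assay scatter.

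I'd expect all six donors to read close to 2 μg/mL. As a rough estimate, most values will fall between 1.8 and 2.2 μg/mL, with duplicates agreeing within about 5–10% and no meaningful bias from one donor to another.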